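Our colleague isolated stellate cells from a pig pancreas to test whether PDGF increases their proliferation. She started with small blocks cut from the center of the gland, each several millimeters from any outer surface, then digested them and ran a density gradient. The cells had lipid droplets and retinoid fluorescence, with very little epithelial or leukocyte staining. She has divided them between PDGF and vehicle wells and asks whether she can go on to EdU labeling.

She can go on. The question worth asking of a gradient preparation is whether the pancreatic surface went into the digest. When a whole mouse pancreas is minced, its mesothelial covering goes in too, and those cells can collect with stellate cells and pass the customary purity checks. Such preparations need a direct measurement of mesothelium.

Her blocks came from the center of a large gland, well away from that covering. The tissue that supplies mesothelial cells never entered the tube, so there is no reason to add a sort to remove them. Her droplet, retinoid, epithelial and leukocyte checks can be read in the ordinary way.

She should give both sets of wells the same EdU pulse, keep serum and seeding density matched, and count labeled nuclei as a fraction of all nuclei without knowing the treatment. A well without EdU will set the background. Repeating the experiment with cells from other pigs, and treating the animal as the replicate, will show whether the response is consistent.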